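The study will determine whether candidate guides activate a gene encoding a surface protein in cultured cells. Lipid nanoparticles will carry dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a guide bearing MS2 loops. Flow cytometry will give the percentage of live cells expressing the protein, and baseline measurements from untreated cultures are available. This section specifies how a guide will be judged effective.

The endpoint will be percent positive with the candidate minus percent positive with a matched scrambled MS2-loop guide. Untreated cultures are insufficient, because excess MS2-p65-HSF1 (MPH) can cause activation without targeting. Before any guide is judged, MPH alone will be titrated from 100 to 0.1 ng, including zero, against fixed dCas9-VP64 (80 ng) and guide (100 ng) per 100,000 cells. The provisional dCas9-VP64 : MPH : guide mass ratio is 0.8 : 0.00625 : 1. The final ratio will use the least MPH that nearly maximises the endpoint while scrambled stays near baseline. Equal-mass results lacking that control will be classed as inconclusive.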